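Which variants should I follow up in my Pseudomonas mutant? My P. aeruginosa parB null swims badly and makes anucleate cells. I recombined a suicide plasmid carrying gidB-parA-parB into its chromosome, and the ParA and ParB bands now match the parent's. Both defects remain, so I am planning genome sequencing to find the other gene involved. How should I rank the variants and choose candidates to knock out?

First establish that there is another gene to find. A single-crossover parB integrant can have normal-looking amounts of both proteins and still fail at segregation and motility, even when repairing the locus would cure both. Sequencing now could send you after harmless background variants.

ParA and ParB stabilize each other, and either too little or too much disturbs segregation. A blot averages over the culture and could miss a small imbalance or altered timing. That explanation is unproven, and the integrant evidence comes from one null allele in one background, so test your own strain as follows.

1. Resolve the integrant. If the vector carries sacB, grow without antibiotic and plate on sucrose. If it has no counterselectable marker, rebuild it with one and with homology on both sides of the mutation.

2. Screen the colonies, because excision can leave either allele. Use PCR and sequencing to confirm that the vector, duplication and mutant allele are all gone.

3. Grow parent, null, integrant and revertant in one medium to the same phase. Minimal medium or stationary phase can each roughly double the mutant's anucleate fraction.

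4. Count about 1,000 DNA-stained cells to see the defect, and at least 5,000 before claiming full rescue. With none among N, the 95% upper bound is about 3/N, or 0.06% for 5,000.

5. Measure growth, swimming and swarming separately, since faster growth does not establish rescue.

6. Blot for both partners and check ParB by immunofluorescence. Most growing wild-type cells have two to four symmetrically placed foci.

If the revertant recovers, the defects map to the replaced region and you can drop the knockout list, although effects on ParA or adjacent genes remain possible. If a verified revertant stays defective, sequence it alongside the parent and prioritize variants that it shares with the null but that the parent lacks.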